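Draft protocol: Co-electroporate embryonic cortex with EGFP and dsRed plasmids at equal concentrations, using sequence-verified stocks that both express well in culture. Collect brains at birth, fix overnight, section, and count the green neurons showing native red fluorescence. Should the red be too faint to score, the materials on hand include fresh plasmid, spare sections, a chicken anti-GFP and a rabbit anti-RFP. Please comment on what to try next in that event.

A faulty plasmid would be most people's first thought, but both stocks are verified and express. The natural fallback is staining, which changes what generates the signal. When success is judged by getting more positives, a probe that binds the wrong target looks like an improvement in sensitivity.

Here the wrong target would be EGFP, which fills every cell being scored. Overlap could leap towards 100%, and you would credit the antibody with revealing dsRed that was never there.

Some rabbit anti-RFP antibodies recognize EGFP, rendering EGFP-only cells double-positive while dsRed-only cells stay red-only. How strongly this occurs in sections is unknown, so try staining, but trust the overlap only after these steps.

1. Include EGFP-only and dsRed-only brains in the electroporation, and process them identically with all antibodies.
2. Measure red signal in both dim and bright EGFP-only cells.
3. If they are red, omit anti-RFP. If that removes the signal, replace the antibody and repeat. Otherwise, investigate the secondary, bleed-through and autofluorescence.
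4. Count with thresholds that reject EGFP-only cells and still detect dsRed-only cells.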